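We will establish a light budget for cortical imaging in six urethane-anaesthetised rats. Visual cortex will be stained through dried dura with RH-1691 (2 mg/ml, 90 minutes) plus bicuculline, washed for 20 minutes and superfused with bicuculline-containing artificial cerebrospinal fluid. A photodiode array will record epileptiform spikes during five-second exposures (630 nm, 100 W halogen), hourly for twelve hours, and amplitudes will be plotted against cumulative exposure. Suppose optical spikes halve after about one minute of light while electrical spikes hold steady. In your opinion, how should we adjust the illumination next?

I'll follow the dye, since the optical spike depends on how much remains in active membranes. Some never crosses the dura, and loose dye leaves in the wash. What remains is bound noncovalently, so it can bleach, escape into superfusate or blood, or redistribute to sites that fluoresce without reporting voltage. Only bleaching needs light. At the photodiodes, all these losses shrink the spike, and dividing by resting fluorescence won't fully correct them because background stays behind.

Could the tissue be failing instead? Steady electrical spikes make phototoxicity or fading bicuculline action unlikely to explain a halving.

Then I reach the plot. At five seconds per hour, one minute of light also means about twelve hours of superfusion, so exposure and elapsed time are inseparable. Washout need only remove about 6% per hour to explain everything, which is quite plausible for this dye. Bleaching would need to remove about 6% per flash, which seems steep for filtered halogen light. My rough expectation is that RH-1691 tolerates many minutes of ordinary imaging illumination.

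I would therefore leave the illumination unchanged for now and not adopt a one-minute budget. The decline is most likely washout, so dimming would worsen signal-to-noise while barely extending the recording. I'd deliver twelve five-second exposures within about fifteen minutes of washing, expecting little loss, then continue until the signal halves. I'd compare that with a shielded region or separate preparation measured only at the start and at twelve hours. If the dark tissue also halves, record earlier or restain, and set the light budget from the rapid series.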